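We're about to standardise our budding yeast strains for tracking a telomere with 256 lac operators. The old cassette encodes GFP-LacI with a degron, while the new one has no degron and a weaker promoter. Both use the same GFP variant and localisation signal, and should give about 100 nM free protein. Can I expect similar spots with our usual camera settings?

Differences between fluorophores would be the usual concern, but yours are identical.

You are, however, changing how long each molecule survives. For a protein that is slow to release its target, survival can limit the time spent bound, because degradation vacates a site just as release does.

Your old LacI is probably being cleared off the operators in this way, though its degron could also obstruct binding. Expect the new spots to be much brighter, possibly fifteenfold. Slow GFP maturation accounts for little of that gap. In pooled data, you could mistake the jump for a change at the telomere.

Matched free protein doesn't mean matched occupancy, so analyse the two cassettes separately. Adopt the new one, as a weak promoter lowers background without adding a route off the DNA. Check that its spots don't overload the camera, then image a range of expression at one setting and keep the lowest that gives nearly maximal spots.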